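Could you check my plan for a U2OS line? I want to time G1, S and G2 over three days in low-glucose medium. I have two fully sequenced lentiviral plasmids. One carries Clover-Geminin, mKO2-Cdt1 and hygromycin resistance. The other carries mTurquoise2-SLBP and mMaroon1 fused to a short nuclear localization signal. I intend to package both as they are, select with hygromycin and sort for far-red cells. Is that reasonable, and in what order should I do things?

Yes, use both plasmids as they are. The version that calls for a change is the original FUCCI-4 set, whose far-red marker is fused to linker histone H1. Limited evidence suggests that stable lentiviral expression of that fusion slows U2OS proliferation, so it is best deleted before packaging. Your mMaroon1 carries only a localization signal. There is no histone to remove, and a steady nuclear color is convenient for sorting and tracking.

1. Run a hygromycin kill curve on parental cells, using a range around 150 µg/mL.
2. Package the two vectors separately and transduce an early-passage culture with both. Keep an untransduced dish alongside it.
3. Select for about four to seven days, until the untransduced cells have died.
4. Expand the survivors and sort an asynchronous culture at least 48 hours after splitting. Collect live, single, far-red-positive cells, setting the threshold with parental cells. The drug selects for one vector and the sort selects for the other, so you need not choose cells by the brightness of an oscillating reporter.
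5. Let the pool recover and freeze stocks early.
6. Make the routine checks for a new line. Compare its growth with that of parental cells, and confirm the reporter phases against DNA content.
7. Record a full three-day pilot in normal medium to check that the cells tolerate the illumination.
8. Film normal and low-glucose wells together. Segment nuclei on the far-red signal, subtract local background from each channel, and inspect tracks at division, when the marker disperses as the nuclear envelope breaks down.
9. Time G1 from division until Geminin begins to rise, S from then until SLBP begins to fall, and G2 from then until mitosis. Compare these durations between media across independent experiments.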